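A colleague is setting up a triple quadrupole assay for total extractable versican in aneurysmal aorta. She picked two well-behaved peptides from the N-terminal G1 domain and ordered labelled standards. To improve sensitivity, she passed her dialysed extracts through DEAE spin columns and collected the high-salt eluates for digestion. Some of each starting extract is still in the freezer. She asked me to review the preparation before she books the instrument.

She should digest the frozen extract for this assay. High salt recovers molecules carrying glycosaminoglycans, but much aneurysmal G1 has been cleaved from those chains and washes off sooner. Proteoglycans gain only about threefold overall, too little to offset that loss, so expect weaker G1 peptides in her eluates. Aggrecan behaves likewise. C-terminal G3 peptides tend to rise, and a whole-protein sum can conceal both shifts, so domains need separate reporting. The loss for her particular peptides is unknown, but injecting equal peptide amounts of matched extract and eluate will measure it.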